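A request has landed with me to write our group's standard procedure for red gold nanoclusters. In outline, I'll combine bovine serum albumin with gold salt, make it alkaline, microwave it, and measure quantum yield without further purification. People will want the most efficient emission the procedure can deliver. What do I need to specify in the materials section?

Writing only "albumin" won't do, because grade changes the result. Among non-defatted powders, ≥96% gives around 30% less quantum yield than ≥98%, which is my choice for use as supplied. Defatted protein gains about a quarter from palmitic acid and then comes out highest. That is established for Sigma-Aldrich products, so I'll start from the same dose with other brands. I'll specify defatted ≥98% albumin with six equivalents of palmitic acid: 62 µL of a 15 mg/mL ethanol solution per 40 mg, added before or straight after synthesis.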